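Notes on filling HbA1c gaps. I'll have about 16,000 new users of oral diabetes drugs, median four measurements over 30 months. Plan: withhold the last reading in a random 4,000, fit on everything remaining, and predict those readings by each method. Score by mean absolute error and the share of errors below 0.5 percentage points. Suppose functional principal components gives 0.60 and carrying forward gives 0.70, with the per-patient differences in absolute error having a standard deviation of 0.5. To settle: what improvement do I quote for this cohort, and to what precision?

The comparison is paired: both methods predict the same 4,000 readings, so precision comes from the spread of the per-patient differences. Could another random draw change the result much? The standard error is 0.5/√4,000, or about 0.008 percentage points, and the 0.10 gain is more than twelve times that. A different draw would typically shift it by only about 0.01, so one split is enough.

Quote: for predicting the last HbA1c reading in this cohort, functional principal components reduced mean absolute error by 0.10 percentage points (95% CI about 0.08 to 0.12), from 0.70 to 0.60. That is roughly 14% less error than carrying forward.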